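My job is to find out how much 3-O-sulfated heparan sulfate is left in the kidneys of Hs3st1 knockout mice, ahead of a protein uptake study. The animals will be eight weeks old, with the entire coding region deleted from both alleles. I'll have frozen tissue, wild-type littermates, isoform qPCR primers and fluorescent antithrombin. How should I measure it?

Leftover enzyme from a leaky allele is the obvious worry, but there will be no coding sequence to make it from.

What matters more is that I need a total across several forms. A probe that binds only some of them turns the rest into apparent empty space. In hybrid fruit fly ovaries, an antibody to the germ cell marker Vasa misses one parent's version, and occupied regions look vacant.

Antithrombin is similarly selective among 3-O-sulfated motifs. Dark sections could make me overstate depletion, and later dismiss the modification if uptake stayed normal.

In cultured cells, most measured 3-O-sulfate can outlast HS3ST1 deletion even when antithrombin binding and other isoform transcripts are undetectable. For kidney that is only a suspicion, so I'll measure it. I'll purify heparan sulfate from both genotypes with a recovery standard, digest with heparin lyases I and II, and quantify disaccharides and tetrasaccharides by LC-MS/MS against carbon-13 standards. I'll compare each 3-O-sulfated species and their sum, and restrict the uptake conclusions to those that vanish.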